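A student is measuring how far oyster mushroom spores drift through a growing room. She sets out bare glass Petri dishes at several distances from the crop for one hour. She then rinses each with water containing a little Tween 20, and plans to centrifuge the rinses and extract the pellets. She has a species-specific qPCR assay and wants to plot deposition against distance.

**1. When does washing spores off a collector threaten the whole qPCR signal?**

The danger arises when spores on adhesive film are soaked in acetone or ethanol and only the dried residue is extracted. In that case, the film itself should be bead-beaten, as long as its glue withstands the treatment.

**2. Does that concern change this student's plan?**

It does not, because her dishes are bare glass. There is no adhesive to hold the spores or dissolve into the extract, and she makes no dried residue. A mild detergent rinse is a normal way to collect freshly settled spores.

**3. How should she finish the measurement?**

She should pellet each rinse, remove the liquid carefully, resuspend the spores in lysis buffer and follow her usual bead-beating kit. An unexposed dish serves as a blank. With standard curve slope m and intercept b, total copies equal 10^((Cq − b)/m) × elution volume / template volume. She then divides by dish area and plots copies per square centimetre per hour against distance.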